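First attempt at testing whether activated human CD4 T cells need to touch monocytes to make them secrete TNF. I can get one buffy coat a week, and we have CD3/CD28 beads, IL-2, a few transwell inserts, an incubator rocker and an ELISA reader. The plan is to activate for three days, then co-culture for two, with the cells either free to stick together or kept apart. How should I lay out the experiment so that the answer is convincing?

Use 0.4 µm transwells, since rocking still allows contact. Days of rocking can also lower CD25 and ICAM-1 on activated CD4 cells, so less TNF could reflect less activated T cells. This varies between labs, so if you do rock, stain both markers against matched static wells.

Activate with beads (1:1) and 30 IU/mL IL-2, freezing autologous monocytes meanwhile. On day 3, debead and wash thoroughly, because leftover beads drive T cell TNF.

Put 250,000 monocytes per 24-well bottom, with a million T cells, in equal total volumes:

- Compare mixed cultures with T cells in inserts.
- Run each population alone for background.
- Include monocytes with resting T cells, and with 10 ng/mL LPS as a positive control.
- If inserts allow, mix both above monocytes alone, to test for contact-induced soluble signals.

Run duplicates in three or four donors, sampling for ELISA at 6, 24 and 48 hours. Both populations make TNF, so confirm its source using washed, 1% paraformaldehyde-fixed T cells, which cannot secrete.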